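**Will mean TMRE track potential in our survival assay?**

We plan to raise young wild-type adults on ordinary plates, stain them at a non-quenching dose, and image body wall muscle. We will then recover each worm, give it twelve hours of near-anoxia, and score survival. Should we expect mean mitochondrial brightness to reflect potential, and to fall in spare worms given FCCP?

**Best answer**

Self-quenching can reverse the response, but your dose rules that out.

Pairing a stain with a severe stress does raise the question of whether the stress creates other objects for it to label. After hypoxia, TMRE stains mitochondrial protein aggregates, even in wild type. These puncta can inflate the mean and conceal depolarization, so in such images they should be excluded and counted separately.

That requires the hypoxia to precede the picture, however. Your worms will have lived only in air when imaged, and puncta are rare in normoxia. Expect the mean to reflect relative potential and to fall with FCCP. Subtract the unstained background, average over the mitochondrial mask as usual, and compare each worm's value with its survival.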